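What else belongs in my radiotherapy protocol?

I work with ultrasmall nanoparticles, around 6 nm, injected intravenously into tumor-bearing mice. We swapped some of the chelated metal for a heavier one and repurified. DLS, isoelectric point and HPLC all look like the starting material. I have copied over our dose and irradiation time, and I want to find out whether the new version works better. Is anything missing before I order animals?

Run a fresh blood and tumor time course before fixing the irradiation time. Use both versions at treatment dose, with three or more mice each at your old interval, 1, 4 and 24 hours and a week. Measure every metal in blood, tumor, kidneys, liver, spleen and whatever else the beam crosses. You want the window where the tumor is still loaded but blood and nearby tissue have emptied. Identical tumor peaks can hide very different blood levels.

Why bother? Repurification can discard your smallest particles, and DLS, dominated by big ones, can miss a nanometer or two. Around the 6–8 nm renal cutoff, that might mean many extra hours in circulation. Your other assays don't measure clearance either.

Also compare sizes by Taylor dispersion with ICP-MS. Fit Gaussians to distinguish particles from fragments, then take D = (capillary radius² × mean elution time)/(24 × temporal variance). Diameter is thermal energy/(3π × viscosity × D). The size explanation is unproven, so agreement won't excuse skipping the mice.

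If schedules diverge, include same-interval groups before crediting your metal.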